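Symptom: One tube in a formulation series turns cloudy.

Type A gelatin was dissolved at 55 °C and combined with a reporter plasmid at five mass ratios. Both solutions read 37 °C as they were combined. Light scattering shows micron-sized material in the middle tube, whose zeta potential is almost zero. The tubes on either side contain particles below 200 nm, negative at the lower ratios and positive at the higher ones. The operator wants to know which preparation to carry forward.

Oversized, uneven particles can result when plasmid is added to gelatin that is still near 55 °C. These solutions met at 37 °C, so that cause is excluded and the temperatures need no adjustment.

The ordinary reading applies: complexes with no net charge barely repel each other and clump together. Discard the cloudy tube and carry forward a measured ratio on either side of neutrality, preferably one giving 150–200 nm and a polydispersity index near 0.2. Do not pick an untested value between two good ratios, because the aggregation zone can lie there.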